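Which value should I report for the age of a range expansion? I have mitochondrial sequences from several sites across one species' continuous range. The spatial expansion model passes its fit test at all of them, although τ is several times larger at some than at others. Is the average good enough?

Don't average yet. If pairwise differences have two nonzero peaks, the model can pass while τ follows only the dominant one, giving sites with the same history very different dates. Plot observed against fitted curves per site, then pool sites and see whether the pooled peaks recur locally. If two recur, or τ forms two groups, compare spatial coalescent simulations of one and two expansions before dating each supported peak separately. Such dates remain tentative, since secondary contact or old subdivision can look similar, so check haplotype geography and nuclear markers.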